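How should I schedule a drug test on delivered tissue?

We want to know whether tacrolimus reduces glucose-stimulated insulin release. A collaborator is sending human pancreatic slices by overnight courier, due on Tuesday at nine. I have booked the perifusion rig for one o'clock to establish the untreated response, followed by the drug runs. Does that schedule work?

Move the booking to Wednesday. Cutting, and probably transport, temporarily weakens the glucose response, and a morning in buffer does not seem to bring it back. An already suppressed control could hide inhibition by your drug.

Culture the slices for about 24 hours, counted from delivery, on gas-permeable dishes at 30 °C in shallow medium with protease inhibitors. Then wash as usual and run vehicle and drug in parallel. Recovery after transport is inferred rather than established, so compare a few untreated slices on Tuesday with their neighbors on Wednesday.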